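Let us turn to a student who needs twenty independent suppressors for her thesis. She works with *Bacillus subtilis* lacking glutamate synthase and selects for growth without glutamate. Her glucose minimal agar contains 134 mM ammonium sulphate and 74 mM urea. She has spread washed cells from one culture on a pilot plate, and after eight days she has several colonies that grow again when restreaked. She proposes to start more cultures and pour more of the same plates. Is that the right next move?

Yes, it is. Extra plating is wasted when the agar holds only enough substrate for the native pathway, because an inefficient substitute may then be unable to support a colony. But her plates already supply 268 mM ammonium plus urea, and suppressors are growing on them. She simply needs more independent events, so she can go ahead.

First, she starts about thirty cultures, each from a separate colony of the parent, in medium containing glutamate. Separate cultures matter because two suppressors from one tube may be siblings, and the spare tubes allow for a few failures.

Second, she washes each culture to remove the supplement and spreads about ten million cells on its own plate, using her existing recipe. She also plates a dilution on supplemented agar to confirm viability.

Third, she incubates at 37°C for at least eight days, keeping the plates from drying and marking when each colony appears. She counts only one isolate per culture towards her twenty, choosing early colonies from some plates and late ones from others.

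Fourth, she purifies them on the selection agar and freezes stocks. Whenever she uses LB she adds glucose, since any fumarase mutants will grow poorly without it.

Fifth, she sequences the isolates together with their parent. She can expect many changes in the aspartase repressor gene, *ansR*, and she should look at coverage too, because a list of point mutations will miss amplifications.

Sixth, she puts the candidate mutations back into the parent, alone and together, and characterises their growth beside the wild type.

Last, she removes the suspected bypass enzyme and runs the same selection again. If the colonies vanish, they needed that route on this medium. Her proposal stands, and she can inoculate the tubes tonight.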